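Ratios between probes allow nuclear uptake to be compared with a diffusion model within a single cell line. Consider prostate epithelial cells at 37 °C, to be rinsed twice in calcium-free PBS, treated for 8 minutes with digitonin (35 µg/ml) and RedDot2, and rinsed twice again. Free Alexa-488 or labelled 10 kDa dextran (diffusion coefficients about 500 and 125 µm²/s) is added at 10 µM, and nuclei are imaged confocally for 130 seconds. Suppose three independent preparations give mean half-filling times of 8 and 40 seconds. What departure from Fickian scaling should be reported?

Digitonin opens the plasma membrane while leaving the nuclear envelope largely intact, so both probes enter through the same pores. Under simple Fickian scaling, half-filling time is inversely proportional to the diffusion coefficient. Nuclear volume and pore number cancel when the probes are compared within one line.

The recording might seem short for the dextran, but 130 seconds covers more than three half-times, or roughly 90% of filling. That is enough to fit the plateau on which the half-time is based.

The predicted ratio of half-times is 500/125 = 4, so a dye half-time of 8 seconds predicts 32 seconds for the dextran. The observed ratio is 40/8 = 5.

The departure to report is therefore 5/4, or 1.25-fold. The dextran takes about 25% longer than Fickian scaling predicts, equivalent to a rate constant 20% lower. Quoted with the spread across the three preparations and the approximate diffusion coefficients, this is consistent with modest extra hindrance at the pores.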